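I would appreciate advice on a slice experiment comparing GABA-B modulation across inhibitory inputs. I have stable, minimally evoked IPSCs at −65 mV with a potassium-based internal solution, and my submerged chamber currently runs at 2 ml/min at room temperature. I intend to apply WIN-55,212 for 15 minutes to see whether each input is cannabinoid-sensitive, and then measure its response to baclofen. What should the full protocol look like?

Make two changes above all: cut WIN to 2 minutes, and use fast, warm perfusion. After 15 minutes, this lipophilic agonist would probably still be suppressing release when baclofen arrived. A CB1 antagonist would merely substitute another ligand. Sorting inputs requires only a submaximal response, which can clear with ordinary washing.

1. Raise the flow to 10-12 ml/min and warm the bath to about 32 °C. Use 300 µm slices with ionotropic glutamate receptors blocked. Record 5 minutes of responses to just-suprathreshold stimuli spaced 10 seconds apart.
2. Switch to 1 µM WIN, and switch back after 2 minutes without awaiting a plateau. A sensitive input typically loses a little under half its amplitude, but the spread is large. Judge the average across the dip, counting failures, against baseline windows of the same duration.
3. Run WIN-free solution, without CB1 antagonist, for about 5 minutes. A stable return to the baseline range is your condition for continuing. If it has not happened, wait longer or reject the recording.
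4. Add 10 µM baclofen for 5 minutes and quantify minutes 3-5. Under your recording conditions, an outward current near 90 pA shows that it has arrived.
5. Exchange baclofen for 5 µM CGP55845. Recovery makes rundown an unlikely explanation.
6. End with the M2 agonist arecaidine but-2-ynyl ester tosylate at 10 µM. A WIN-insensitive response that falls by about half is a putative parvalbumin input.

Recovery has only been thinly documented. If you must use slower flow, cooler or thicker slices, an interface chamber, or longer or repeated pulses, first test WIN and washout alone. Should that fail, give WIN last or classify by depolarization-induced suppression of inhibition.

Some receptors may retain drug despite functional recovery, so add baclofen-first controls if cross-talk matters. Use the WIN response only as a label, because it probably understates full CB1 inhibition.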